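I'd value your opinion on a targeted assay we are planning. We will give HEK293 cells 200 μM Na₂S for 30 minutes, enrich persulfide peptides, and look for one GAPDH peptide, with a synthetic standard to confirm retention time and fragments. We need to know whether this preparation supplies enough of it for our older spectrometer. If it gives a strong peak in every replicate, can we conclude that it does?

Misidentification would be the common objection, but your standard answers it.

A short exposure to something that acts only through further chemistry can add little to what was already there. Sulfide requires oxidation to modify reduced thiols, which is probably why a pulse like yours can leave almost no sites increased. Results differ among labs, so anyone claiming induction should check it against vehicle and polysulfide.

Your question, though, is whether the preparation contains enough peptide to measure. Basal and induced molecules give the same peak, so a strong signal answers it even if the sulfide contributed nothing. Go ahead with no extra arms, and report that the peptide is reproducibly detectable in this preparation on your instrument.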